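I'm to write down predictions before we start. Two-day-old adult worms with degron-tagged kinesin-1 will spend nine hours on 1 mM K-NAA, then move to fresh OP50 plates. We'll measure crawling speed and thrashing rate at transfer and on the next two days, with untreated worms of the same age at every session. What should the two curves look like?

Age-related slowing needn't trouble me, since the controls age too. I'm tempted to draw two dips with their lowest points at transfer, but that assumes that a remote output keeps time with the dosing. It can trail protein loss by hours, perhaps living off cargo already shipped, and the loss can persist long after dosing stops.

Adult crawling slows by about six hours, inside our pulse. Swimming holds until about fourteen, outside it, even though it looks like harder work. Yet kinesin-1 returns incompletely after even shorter pulses, so the shortage should extend past fourteen hours. Judging at transfer, I'd wrongly call swimming spared.

My prediction is that the curves cross. Crawling should start low and improve, while thrashing starts near normal and falls during "recovery", possibly staying down at 48 hours. That wouldn't prove permanent damage, since swimming may simply need more motor.

These delays are specific to behaviour and stage, so I'll confirm them in our adults before interpreting the washout. I'll run continuous auxin from 1 to 24 hours with staggered starts, then measure kinesin-1 alongside both behaviours at transfer, 24 and 48 hours, keeping thrashing in however healthy it first looks.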